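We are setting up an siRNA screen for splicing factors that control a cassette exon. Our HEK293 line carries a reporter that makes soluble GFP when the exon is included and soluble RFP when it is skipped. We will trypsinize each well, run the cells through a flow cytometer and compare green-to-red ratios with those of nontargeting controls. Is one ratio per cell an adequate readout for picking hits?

Use one ratio per cell, as planned. Location becomes a concern when different parts of neurons are sampled: some of these reporters read differently in fly motor terminals and cell bodies. Your cytometer collects fluorescence from each whole cell, so no compartment is being selected.

Gate on live, single, reporter-positive cells, compensate using single-color controls, and keep both channels on scale with fixed settings. Divide green by red for each cell and take each well's median. Pick as hits the knockdowns that reproducibly move that median away from the same plate's nontargeting controls.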